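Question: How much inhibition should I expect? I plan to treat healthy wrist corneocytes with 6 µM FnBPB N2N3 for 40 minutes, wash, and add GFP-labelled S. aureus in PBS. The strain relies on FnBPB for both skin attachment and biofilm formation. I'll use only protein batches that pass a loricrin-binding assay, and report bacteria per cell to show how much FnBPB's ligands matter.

Best answer: Misfolded protein is the usual fear, but your binding assay screens for that.

Notice instead that your blocker comes from a molecule that also holds bacteria together. A protein with both jobs may occupy its target and then act as an anchor for more of itself, so that new attachment offsets what was blocked.

On your corneocytes, N2N3 could cover loricrin yet tether bacteria through their FnBPB. That explanation is unproven and the evidence is limited, but under these conditions expect roughly untreated counts, with visible aggregates. Zinc promotes self-association in related proteins, yet this happens in plain PBS. You could wrongly decide that the ligands don't matter.

Block with a different adhesin that shares the ligand. ClfB N2N3 also binds loricrin, and does reduce adherence. Split samples from at least three donors among buffer and 6 µM each of the ClfB, FnBPB and nonbinding ClfA domains. Score ten or more cells per condition blind, recording the clumped fraction as well as the total. Inhibition by ClfB but not ClfA supports shared ligands, even if FnBPB's own domain leaves the count untouched.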